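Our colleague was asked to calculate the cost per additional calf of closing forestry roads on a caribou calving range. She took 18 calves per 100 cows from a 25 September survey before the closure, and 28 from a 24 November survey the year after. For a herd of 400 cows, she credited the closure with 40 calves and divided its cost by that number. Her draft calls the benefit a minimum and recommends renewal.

The claim of a minimum does not hold. Although calves die between September and November, the observed ratio can increase, possibly because their mothers enter easily found groups later. In a growing herd, two months might add up to about 20 calves per 100 cows, while a declining herd may show little change. The evidence is observational and regional, so she should estimate the effect locally.

She should obtain past autumn surveys and regress ratio on day of year and year, using random herd intercepts and separate fits for growth and decline. She must also check that date and year can be distinguished.

With daily slope b and 25 September as the reference, the additional calves number 4 × (10 − 60b). She should evaluate this at both confidence limits, regardless of significance, and incorporate survey sampling error before dividing the cost.

A slope near 0.17 removes the entire benefit. If her range reaches zero, cost per calf has no finite upper bound, and the draft should say that a benefit is not established. Even a remaining gain would need comparison herds before being attributed to the closure.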